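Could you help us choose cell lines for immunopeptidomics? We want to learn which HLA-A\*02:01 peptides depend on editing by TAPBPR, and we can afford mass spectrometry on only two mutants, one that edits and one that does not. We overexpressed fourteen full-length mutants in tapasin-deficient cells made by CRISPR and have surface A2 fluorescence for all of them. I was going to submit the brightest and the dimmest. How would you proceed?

Reclassify the mutants before submitting anything, because your brightest may be unable to edit. Natively anchored TAPBPR raises surface A2 even when it carries TN6, which abolishes binding to folded MHC-I. Chaperoning of newly made molecules is the likely explanation.

Move your panel, wild type and TN6 onto the HLA-G transmembrane domain, which permits surface expression. Normalize fluorescence as (mutant − vector)/(wild type − vector). Since the evidence comes from a single cell line, proceed only if chimeric wild type rescues and chimeric TN6 does not. Then pick a rescuer and a non-rescuer with similar total and surface TAPBPR, and verify their exchange activity using purified ectodomains.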